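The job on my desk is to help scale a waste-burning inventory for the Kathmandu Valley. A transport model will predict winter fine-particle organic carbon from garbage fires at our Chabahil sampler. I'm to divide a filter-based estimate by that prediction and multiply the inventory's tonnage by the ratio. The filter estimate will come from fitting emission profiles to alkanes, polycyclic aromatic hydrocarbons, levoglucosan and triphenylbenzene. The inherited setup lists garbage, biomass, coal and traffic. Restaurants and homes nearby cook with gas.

I should add a gas profile and calculate the tonnage both with and without it. In chemical mass balance models of the valley's winter air, gas takes just a percent or two of organic carbon, but leaving it out increases garbage carbon by roughly half. My tonnage would inherit that whole increase. Fit statistics hardly respond, and including the garbage tracer triphenylbenzene doesn't hold the estimate still.

I'll begin with a base run containing the four inherited sources plus natural gas, recording that its match to bottled cooking gas is unverified. Then I'll remove gas while freezing the samples, markers, uncertainties and other profiles. I'll compare every contribution with its counterpart and judge the changes against model uncertainty. Without gas I expect more coal and less unassigned carbon, and the smaller remainder won't prove that run better.

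With gas restored, I'll swap the garbage and biomass profiles singly and record the range. A more smoldering garbage profile raises the valley's garbage estimate about as much as dropping gas does.

For each run, scaled tonnage equals original tonnage multiplied by fitted garbage carbon and divided by predicted garbage carbon. I'll carry the uncertainty through that calculation.

Reading these notes, our transport modeler asks, "Why would such a tiny source do that? And if your explanation is wrong, do we still need two runs?"

The likely reason is that garbage and coal pick up shared markers, such as aromatic hydrocarbons, that gas would otherwise explain. But the gas profile could be standing in for some other missing source, and I can't say which tonnage is more accurate. We need both runs either way, because they measure how much our answer depends on the choice. I'll keep gas in the base case and deliver both tonnages if the garbage estimates differ beyond model uncertainty.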